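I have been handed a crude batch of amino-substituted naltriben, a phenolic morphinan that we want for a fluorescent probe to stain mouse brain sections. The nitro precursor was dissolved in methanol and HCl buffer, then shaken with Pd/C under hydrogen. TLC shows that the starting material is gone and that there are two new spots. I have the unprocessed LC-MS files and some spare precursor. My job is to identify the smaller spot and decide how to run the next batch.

My first thought is over-reduction, since opening the ether bridge would add 2 Da. But a search for that mass alone ignores the acid. HCl is a chlorine source, and hydrogenating a nitro phenolic morphinan in it can give a monochlorinated amine, even though Pd/C and hydrogen often strip chlorine from aromatic rings. The evidence is qualitative and limited to one related substrate, so I need to check our own crude.

First, I will calculate the positive ions. The amine's [M+H]⁺ is 431.20. Replacing hydrogen with chlorine adds 33.96, giving 465.16.

Second, I will extract 465.16 and 467.16. A compound with one chlorine gives both at the same retention time, in a ratio of about three to one, normally apart from the target. I will stay in positive mode, because a simple chloride adduct mimics this pair in negative mode.

Third, I will look for nitro precursor at 461.17, hydroxylamine at 447.19 and over-reduced amine at 433.21, and estimate the level of whatever is present.

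Fourth, if the chlorine pair appears, I will isolate that compound for proton NMR. The likely site is C-1 or C-2 of the electron-rich phenol ring, which would leave a one-proton singlet in place of the two protons near 6.6–6.7 ppm. I must integrate it, since the parent's two protons can already overlap as a singlet. Any chlorinated amine has to come out before labeling, because it would also react with the dye.

For the next batch, the change that matters most is to leave out HCl. I will use Pd/C in an acetic acid system, starting from the free base so that a hydrochloride salt does not bring chloride back. Then I will repeat the same LC-MS check.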